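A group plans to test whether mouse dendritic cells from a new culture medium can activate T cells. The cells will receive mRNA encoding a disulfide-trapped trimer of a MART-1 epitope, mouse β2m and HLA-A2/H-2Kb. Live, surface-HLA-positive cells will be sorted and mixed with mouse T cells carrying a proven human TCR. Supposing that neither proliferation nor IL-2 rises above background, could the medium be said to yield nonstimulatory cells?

Poor transfection is the obvious objection, but sorting for surface HLA disposes of it.

The harder problem is that a negative result would be read through a tool whose reputation was earned in a different form. Rebuilding a molecule with pieces from two species changes the contacts among its parts, and it may be expressed without being functional. Its failure then looks exactly like a defect in whatever it was meant to test.

In this case the tool is the chimeric trimer, and the dendritic cells would take the blame. A useful medium might be abandoned, or even described as producing tolerogenic cells, when no recognizable antigen had been offered.

On mouse tumor cells, HLA-A2/H-2Kb trimers containing mouse β2m can draw no response from competent T cells, whether they carry the trap or Y84A. Mouse β2m may destabilize the human domains, or the substitutions may disturb presentation, but neither explanation is established. For dendritic cells this is a suspicion, though enough to block the proposed conclusion.

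To settle it, express the untethered heavy chain in the same dendritic cells and pulse them with peptide. A response would clear the medium and implicate the trimer. For a replacement, start with human β2m, unaltered Y84, H74L and a cysteine-free peptide linker. Make these changes together, since their separate contributions are unknown, and validate the new trimer against an irrelevant-epitope version in conventionally grown dendritic cells before using it to judge the medium.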